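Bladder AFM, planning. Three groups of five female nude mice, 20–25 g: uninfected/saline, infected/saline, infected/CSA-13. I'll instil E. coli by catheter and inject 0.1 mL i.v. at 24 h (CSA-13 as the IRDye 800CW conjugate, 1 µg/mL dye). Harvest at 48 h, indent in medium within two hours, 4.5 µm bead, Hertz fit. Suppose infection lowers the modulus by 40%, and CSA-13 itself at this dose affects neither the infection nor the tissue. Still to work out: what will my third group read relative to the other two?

Group three should read like infected/saline, at about 60% of the uninfected modulus, since it has the same infection and an ineffective treatment.

Only this group receives IRDye 800CW, though, so could the dye change stiffness? The dose is 0.1 mL × 1 µg/mL = 0.1 µg per mouse, which is 4–5 µg/kg, or roughly 0.1 nmol. Even confined to about 1.5 mL of blood, that is only around 60 nM, before 24 hours of distribution and clearance. Some may pass through the bladder in urine, but shifting the modulus would take substantial matrix crosslinking, cell damage or potent action on the cytoskeleton. The dye's reactive group was used up in conjugation, and a trace of water-soluble fluorophore has no plausible way to do those things.

The expectation stands. With uninfected/saline set to 1.0, both infected groups should read about 0.6, differing only by mouse-to-mouse and measurement scatter. The CSA-13 bladders will be about 40% softer than healthy ones, with no rescue.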